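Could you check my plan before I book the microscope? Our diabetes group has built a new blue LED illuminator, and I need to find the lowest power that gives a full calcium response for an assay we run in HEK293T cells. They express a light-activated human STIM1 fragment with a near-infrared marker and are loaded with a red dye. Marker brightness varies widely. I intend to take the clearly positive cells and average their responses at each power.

Your plan is sound. Favoring bright cells becomes risky in a host such as the HIT-T15 β-cell line, where more actuator can produce less calcium entry unless matching Orai is co-expressed to even out responses. Your assay uses HEK293T, where nearly all expressing cells respond and extra Orai1 brings no benefit.

Keep your construct and apply one marker threshold throughout. Record an unstimulated baseline, F0, then calculate (F − F0)/F0 about 100 seconds after light onset, using a fresh dish for each power. Average across replicate dishes and choose the lowest power that reaches the plateau.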